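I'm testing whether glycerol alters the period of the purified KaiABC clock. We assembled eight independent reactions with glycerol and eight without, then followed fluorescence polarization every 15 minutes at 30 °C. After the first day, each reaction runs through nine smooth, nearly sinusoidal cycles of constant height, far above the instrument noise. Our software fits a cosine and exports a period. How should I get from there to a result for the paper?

Your software's periods are suitable for this comparison. The choice of estimator becomes a concern when a recording holds just a few weak oscillations whose shape varies. Peaks, troughs, and crossings then drift by different amounts, and can disagree with a fit even about the sign of an effect. With nine steady, nearly sinusoidal cycles, your reactions match the fitted model and give those landmarks no room to drift apart.

Drop the first day and use an identical time window for all reactions. Fit y = c + A·cos(2πt/τ + φ), adding a linear baseline term if needed. Look over the residuals as you would for any regression, particularly for jumps caused by bubbles.

Take τ from each reaction as one observation, giving eight per condition. Compare the conditions with a two-sided Welch's t-test. In the paper, plot all sixteen periods and state the glycerol-minus-control difference with its 95% confidence interval. If that interval excludes zero, you can report lengthening or shortening according to its sign.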